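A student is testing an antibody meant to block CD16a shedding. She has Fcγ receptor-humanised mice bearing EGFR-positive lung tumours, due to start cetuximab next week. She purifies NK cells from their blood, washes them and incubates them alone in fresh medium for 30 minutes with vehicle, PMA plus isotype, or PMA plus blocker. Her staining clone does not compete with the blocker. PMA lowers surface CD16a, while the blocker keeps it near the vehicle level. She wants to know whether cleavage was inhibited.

**1. When does surface CD16a give a misleading answer about shedding?**

It can mislead in cells taken from treated tumours. Synthesis and internalisation also set surface levels, and prolonged receptor engagement or cytokines such as TGF-β may lower them there, although that explanation is unproven. Tumour NK cells and macrophages can therefore stain weakly despite an effective blocker, so blood NK cells are the primary readout in treated mice.

**2. Does that concern apply here?**

No. These purified cells spent 30 minutes alone in fresh medium, without opsonised targets or tumour tissue. PMA triggers rapid cleavage, and all three tubes began with the same cells. She can read the staining in the usual way.

**3. What should she calculate and conclude?**

For each tube, she calculates 100 × CD16a⁺ NK cells / all NK cells, setting positivity with a fluorescence-minus-one control. PMA causes a loss relative to vehicle and the blocker prevents it, which indicates inhibited shedding in this assay. Less soluble CD16a in the blocker supernatant than with PMA plus isotype would confirm it.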